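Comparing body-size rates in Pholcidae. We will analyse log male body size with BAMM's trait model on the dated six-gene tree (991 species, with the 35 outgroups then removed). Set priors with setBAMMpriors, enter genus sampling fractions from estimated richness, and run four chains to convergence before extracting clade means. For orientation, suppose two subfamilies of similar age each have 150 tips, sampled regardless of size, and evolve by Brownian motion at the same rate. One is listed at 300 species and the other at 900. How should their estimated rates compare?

BAMM's trait model estimates the Brownian variance accumulated per unit time, using the tip values and dated branch lengths. Under Brownian motion, the expected squared difference between two species depends on the rate and the time separating them. Leaving out other species changes neither, provided that sampling is unrelated to size.

It might seem that sampling one half of one subfamily and one sixth of the other would distort the comparison, or that entering those fractions would scale one rate upwards. However, sampling fractions belong to BAMM's speciation-extinction model and do not enter the trait likelihood. The more sparsely sampled clade may have longer terminal branches, but these carry proportionally more expected change.

The two estimated rates should therefore be about equal, with overlapping credible intervals and no well-supported shift between the subfamilies. With 150 tips each, independent estimates would have a rough standard error of 12%, and BAMM may bring them closer by assigning both to one rate regime. The threefold difference in listed richness has no effect.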